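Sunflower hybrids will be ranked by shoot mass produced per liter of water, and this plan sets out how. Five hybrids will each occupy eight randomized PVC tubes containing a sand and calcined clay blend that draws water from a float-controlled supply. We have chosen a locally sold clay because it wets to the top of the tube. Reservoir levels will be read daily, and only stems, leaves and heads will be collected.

Growth in a tube can reflect the tube and its filling even when water is ample. In wick-fed sand and calcined clay, soybean can become stunted and root shallowly unless the PVC is sleeved with polyethylene. Simply ranking hybrids in bare tubes could therefore partly rank their tolerance of the apparatus.

We will sleeve all tubes, including edge plants, and leave the sleeve ends open to the wet bed. This is a precaution, since the effect is unexplained and known from one soybean setup. Sunflower may respond differently. Sleeves will stay unless replicated sleeved and bare tubes give comparable shoot mass and rooting depth.

The local clay also needs a biological test, as a product that wets well may still spot leaves and kill plants early. We will grow sunflowers to maturity in it, in sleeved tubes, and change products if such damage appears.

For each tube, we will divide shoot dry mass by liters used, calculated as reservoir fall in centimeters times reservoir area in square centimeters, divided by 1,000. Hybrids will be compared by analysis of variance.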